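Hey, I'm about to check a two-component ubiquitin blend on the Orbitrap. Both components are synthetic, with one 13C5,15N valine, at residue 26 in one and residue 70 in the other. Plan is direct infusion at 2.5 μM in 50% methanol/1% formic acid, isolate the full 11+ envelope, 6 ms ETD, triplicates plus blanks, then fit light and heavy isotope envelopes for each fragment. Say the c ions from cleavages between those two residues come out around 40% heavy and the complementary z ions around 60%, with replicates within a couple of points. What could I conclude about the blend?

I'll start with which fragments carry which label. A cleavage between the two valines puts residue 26 in the c ion and residue 70 in the z ion. So the heavy fraction of c26 to c69 reports the Val26-labelled component, while the heavy fraction of their z partners reports the Val70-labelled one. The two should sum to 100%, as yours would.

Could label position change fragmentation enough to distort that? To make a 50:50 blend look like 40:60, one isomer would have to yield these fragments 1.5 times as efficiently. Complementarity alone wouldn't expose this, but carbon and nitrogen isotope effects are typically a few percent at most, and concentrated at bonds involving the substituted atoms. Across many cleavages remote from either label, I'd expect a negligible effect. The isomers also share their mass and essentially all their chemistry, so ionisation and full-envelope isolation should treat them alike.

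I'd also consider overlap between light and heavy envelopes. The label adds about 6 Da, so the larger fragments will overlap somewhat, and ETD hydrogen transfer can shift some signal by 1 Da. Envelope fitting handles the overlap, and agreement between c and z ions of different sizes argues against a fitting error anywhere near ten points.

I'd conclude that the blend is about 40% Val26-labelled and 60% Val70-labelled ubiquitin, a molar ratio of roughly 2:3, with repeatability of about two percentage points.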